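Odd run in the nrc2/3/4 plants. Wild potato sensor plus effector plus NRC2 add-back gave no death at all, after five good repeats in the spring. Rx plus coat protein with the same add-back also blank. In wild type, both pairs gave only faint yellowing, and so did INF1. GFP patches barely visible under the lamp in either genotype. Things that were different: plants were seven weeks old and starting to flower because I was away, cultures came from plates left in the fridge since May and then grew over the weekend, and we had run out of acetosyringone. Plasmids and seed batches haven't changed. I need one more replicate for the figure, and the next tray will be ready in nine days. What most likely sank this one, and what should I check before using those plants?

Most likely the Agrobacterium delivered very little T-DNA. Dim GFP and weak INF1 in wild type show that expression failed across the experiment, so this run says nothing against NRC2 complementation. The three changes probably added up, and I'd rank them in this order.

1. The plants were too old. Flowering benthamiana expresses poorly and gives weak cell death, so use the next tray at four to five weeks, choosing young, fully expanded leaves.
2. The cultures were exhausted. Months in the fridge followed by a weekend of growth leaves many dead cells and can favour plasmid loss. Restreak everything from glycerol with full selection, and harvest fresh overnight cultures.
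3. Acetosyringone was missing. Healthy cultures often manage without it, but it helps when conditions are marginal. Order or borrow some today.

Nine days is enough for a rehearsal. Streak today, start liquid cultures on day two and infiltrate on day three. Resuspend at your spring ODs in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone, and leave for two hours at room temperature. Borrow two young wild type plants and test GFP, INF1 and both receptor pairs. By day seven or eight you should have bright GFP and clear collapse. If you can find a young nrc2/3/4 plant, add Rx, coat protein and NRC2, since wild type won't test the add-back strain.

If that works, go ahead without untangling which factor was responsible. If GFP is still dim, infiltrate a colleague's working strain beside yours. If only theirs glows, retransform your plasmids into fresh Agrobacterium. If both fail, remake the buffer and check whether the growth room has been running hot. It is better to hold the tray for a few days than to use it before the controls work.

Record this run as a technical failure, excluded because its positive controls failed, and keep GFP and the Rx control on the leaves for the final replicate.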